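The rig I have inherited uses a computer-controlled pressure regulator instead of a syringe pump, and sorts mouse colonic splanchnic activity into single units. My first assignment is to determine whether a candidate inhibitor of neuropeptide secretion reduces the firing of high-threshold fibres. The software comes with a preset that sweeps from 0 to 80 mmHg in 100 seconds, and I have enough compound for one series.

Better pressure control will not help if the sweep recruits no detectable substance P, and this preset probably will not. The peptide's share, around a third of overall firing, emerges with prolonged, intense distension. I will program two slow 40 mmHg references, then, under compound or vehicle, a 10-minute rise to 120 mmHg. Each unit's increase over rest gets divided by its peak increase in the second reference, with units silent there reported unnormalised. Evidence is scant and comes from pump-driven ramps, so I will first verify that 10 µM aprepitant lowers firing here.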